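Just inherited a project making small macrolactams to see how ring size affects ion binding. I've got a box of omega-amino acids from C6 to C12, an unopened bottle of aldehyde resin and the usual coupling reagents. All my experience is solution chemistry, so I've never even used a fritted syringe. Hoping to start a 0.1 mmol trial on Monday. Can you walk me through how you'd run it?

I'd anchor the unprotected amino acid through nitrogen, add a second residue, cyclize on resin and cleave. First check that your resin has an acid-labile linker, since plain formyl polystyrene won't release the product. This loading suits indole resin, so test a little first if yours is BAL. You'll also need an Fmoc amino acid, Fmoc-OSu and trityl chloride, which may delay Monday. Try C8 plus C8, giving an 18-membered dilactam, before tighter rings. Simple monolactams are better bought or made in solution.

These amino acids dissolve poorly in the usual solvents, so dissolve 2 mmol in 6 mL of glacial acetic acid. Add to 0.1 mmol of resin, 4 mL of anhydrous methanol and 4 g of 3 Å sieve beads in a 50 mL polypropylene tube. Substituting trimethyl orthoformate for sieves can cut loading considerably. Shake horizontally at 37 °C for 18 hours. Decant the resin suspension, rinsing the sieves with the same liquid, and add 3 mmol of sodium cyanoborohydride in 2 mL of methanol. Mix for 18 hours at room temperature, vented in the hood because hydrogen and HCN can form, and segregate the cyanide waste.

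Transfer to a 10 mL fritted syringe, wash out the dust with methanol, dry, and swell in DMF for 30 minutes. Shake rather than stir, and between steps wash five times with 3 mL of solvent for a minute each. A few beads should turn blue or green in the chloranil test.

Protect the amine with 0.3 mmol of Fmoc-OSu and 0.9 mmol of DIPEA in DMF for two hours. Wash well with dichloromethane, then protect the carboxyl with 0.2 mmol of trityl chloride and 1 mmol of DIPEA in dichloromethane for 18 hours. Measure loading by Fmoc release on a dried sample. Around 0.3 to 0.5 mmol/g limits oligomers.

Remove Fmoc with 20% piperidine, twice for ten minutes. Couple 0.5 mmol of Fmoc amino acid with 0.48 mmol of HATU and 1 mmol of DIPEA in 2 mL of DMF for two hours, repeating until chloranil is negative.

Remove Fmoc again, then trityl with 80:15:5 acetic acid/methanol/triisopropylsilane for an hour. Wash very thoroughly, and cyclize overnight with 0.3 mmol of PyBOP and 0.6 mmol of DIPEA in DMF. Avoid HATU here because, like leftover acetic acid, it can cap the amine.

Test cleave 5 mg for LC-MS before treating the rest with 95:5 TFA/water for two hours. Evaporate the filtrate, since these rings may not precipitate from ether. If oligomers dominate, lower the loading or cyclize in solution at 1 mM.

If direct loading fails, use 1 mmol each of allyl ester salt and cyanoborohydride overnight in 3 mL of 3:1 DMF/methanol with 1% acetic acid, then couple. Before removing Fmoc, remove allyl with 0.02 mmol of tetrakis(triphenylphosphine)palladium and 2 mmol of phenylsilane in dichloromethane, twice for 30 minutes, venting regularly. Wash with sodium diethyldithiocarbamate in DMF.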